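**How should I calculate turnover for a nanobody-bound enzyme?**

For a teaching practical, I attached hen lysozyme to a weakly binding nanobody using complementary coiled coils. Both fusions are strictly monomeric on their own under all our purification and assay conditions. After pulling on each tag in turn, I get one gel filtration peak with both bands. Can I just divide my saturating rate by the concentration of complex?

Yes. Subtract the blank and use kcat = Vmax/[complex], calculating concentration from both chains' combined extinction coefficient. Report it for the tethered pair.

Extra work is needed when one partner forms a stable homodimer, which can remain roughly 1:1 with a weak heterodimer after purification like yours. With EGFR/HER2, for example, you would measure composition first and replace EGFR's dimerization arm to disrupt homodimers while keeping HER2 binding and phosphorylation. Since both your fusions stay monomeric alone, that competition is absent and the ordinary calculation applies.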